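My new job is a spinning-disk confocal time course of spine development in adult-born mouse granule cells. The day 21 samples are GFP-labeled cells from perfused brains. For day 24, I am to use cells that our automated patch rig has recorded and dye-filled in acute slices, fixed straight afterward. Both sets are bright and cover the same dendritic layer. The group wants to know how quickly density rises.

I cannot draw a slope through these points, because preparation changes along with age. Patching, filling and fixing young granule cells in slices can nearly halve their measured density, even with a strong signal. Real growth could therefore look like pruning.

I will obtain perfused day 24 cells and filled day 21 cells, then calculate the day 24 to day 21 ratio separately for each preparation. If the loss is proportional, those ratios should agree. The evidence is sparse and the loss might vary with age, so I will check that and report absolute growth from perfused tissue.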